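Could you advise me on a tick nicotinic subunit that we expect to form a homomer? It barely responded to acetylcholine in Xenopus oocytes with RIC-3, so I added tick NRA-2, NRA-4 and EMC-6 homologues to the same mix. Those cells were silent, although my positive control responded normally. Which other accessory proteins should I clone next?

Retest the three you have first. Helpers that work individually can abolish a current when combined, so yours remain candidates. Inject receptor plus RIC-3 as a baseline, and make three more groups with one extra helper each, keeping NRA-2 and NRA-4 apart. Balance total RNA with an unrelated cRNA, and compare 12 to 15 oocytes per group on day three. Adopt a combination later only if it exceeds your best single addition. This advice comes mainly from one nematode receptor, so verify any rescue of yours in a second batch.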